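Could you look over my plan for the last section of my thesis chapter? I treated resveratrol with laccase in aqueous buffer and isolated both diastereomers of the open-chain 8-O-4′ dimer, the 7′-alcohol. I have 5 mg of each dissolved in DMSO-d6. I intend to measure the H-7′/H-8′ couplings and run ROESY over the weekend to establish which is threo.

Give the weekend to matched carbon, HSQC and HMBC spectra instead. Your two alcohols will probably both couple at around 6 Hz in DMSO-d6, and ROESY will leave you equally undecided. The useful difference lies at C-7′ and C-8′, which each resonate some 0.5–1 ppm further downfield in threo. Make a provisional assignment on that basis, then move both samples into acetone-d6 and read the H-8′ doublets. Threo should now show the wider splitting, near 7 Hz, by about 1 Hz. If the ranking disagrees with the carbons, describe the assignment as tentative.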